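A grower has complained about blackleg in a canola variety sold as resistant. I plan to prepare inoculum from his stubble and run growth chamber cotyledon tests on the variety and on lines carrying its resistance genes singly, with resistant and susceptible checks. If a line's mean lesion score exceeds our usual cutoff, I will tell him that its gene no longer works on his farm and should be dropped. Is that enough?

Cotyledon scores come from seedlings infected under chamber conditions, whereas your advice concerns a field crop. In wheat bunt, some genes fail indoors yet pass outdoors against identical inoculum, even with well-behaved checks. Blackleg may or may not do likewise, so check. Grow your lines and a susceptible control in the chamber and a local field, using one inoculum batch and similar plant numbers. Set the pass limits beforehand and compare each line's verdicts. If a gene fails only indoors, I would keep it, combined with other effective genes, and retest it outdoors next season.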